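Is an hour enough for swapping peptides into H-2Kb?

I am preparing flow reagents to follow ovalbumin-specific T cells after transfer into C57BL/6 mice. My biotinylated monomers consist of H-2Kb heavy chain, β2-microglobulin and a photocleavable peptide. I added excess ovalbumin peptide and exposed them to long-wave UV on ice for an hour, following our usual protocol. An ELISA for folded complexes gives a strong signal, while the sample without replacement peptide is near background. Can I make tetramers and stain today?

Best answer: The usual routine is to exchange for an hour and move on, and its weakness is that some starting materials take much longer to load. Empty H-2Dd stabilised by TAPBPR is the case to remember. That chaperone stays attached after an hour with a high-affinity peptide, however thoroughly you wash, and shifts the staining EC50 upward about 2.5-fold. Those complexes require a night at 4 °C with tenfold excess peptide, then a gel showing loss of the TAPBPR band.

Your monomers contain only heavy chain, β2-microglobulin and a light-sensitive ligand. UV breaks that ligand, its fragments leave, and the new peptide enters without any chaperone holding the groove open. Your ELISA supports successful exchange, because the complexes survived only when a replacement was available.

So yes, carry on today. Spin out aggregates, then add fluorescent streptavidin gradually until you reach one molecule per four monomers. Titrate on ovalbumin-specific cells with an irrelevant-peptide tetramer as the negative control, and stain your samples at the concentration giving the cleanest separation.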